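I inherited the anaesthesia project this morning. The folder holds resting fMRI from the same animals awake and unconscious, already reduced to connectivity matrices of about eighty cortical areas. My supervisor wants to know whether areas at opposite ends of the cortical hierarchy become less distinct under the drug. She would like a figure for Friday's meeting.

I need a diffusion map of each scan, then the first gradient's maximum minus its minimum. I am tempted to accept normalized angle at 10% density, but a null would tell me little. On an atlas this coarse, that combination can overlook shrinkage that a cosine kernel or denser rows would pick up.

So I am committing now, before seeing any contrast. Cosine at 10% will be primary, within a grid of both kernels at 10%, 50% and 90%. Tuning alpha would buy little, so it stays at 0.5.

What could fool me? A sparse cosine graph might split, driving an eigenvalue to one and blowing up the range. I will count connected components and, if any graph splits, increase density for the whole dataset.

Friday's figure should show standardized awake-versus-drug effects for all six variants, each computed within its own settings. The case for cosine is thin, so I will look for agreement in sign and resist promoting the smallest p-value.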